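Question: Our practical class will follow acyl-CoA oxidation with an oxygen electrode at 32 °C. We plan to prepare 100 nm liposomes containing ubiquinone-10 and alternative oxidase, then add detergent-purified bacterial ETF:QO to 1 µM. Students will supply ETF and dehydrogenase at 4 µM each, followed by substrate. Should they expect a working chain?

Best answer: It is worth asking whether your signal stands in for some later outcome, because intermediate signs can exaggerate success. In Hydra, gadolinium produces extra engulfing cups without detectably more filled vesicles.

That trap needs a further step that can fail. In ATP-making vesicles there is one: ETF:QO added afterwards at 0.5 µM or more impairs synthesis, probably by leaking protons, so it must be incorporated before detergent removal.

Alternative oxidase, however, pumps no protons. Your chain needs no gradient, and oxygen reduction is its final function. ETF:QO binds membranes spontaneously and transfers electrons when added directly, so expect substrate-dependent oxygen uptake. Add it to the finished liposomes as planned.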